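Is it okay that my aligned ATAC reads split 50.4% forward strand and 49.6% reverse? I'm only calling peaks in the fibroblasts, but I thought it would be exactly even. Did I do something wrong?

Yes, that's fine, and you did nothing wrong. A split of 50.4% to 49.6% is normal for ATAC. Fragments are sequenced in either orientation with roughly equal probability, but sampling and small alignment and filtering effects mean the totals rarely match exactly. It won't affect your peaks, so keep both strands and carry on.

These checks tell you much more about the library:

- TSS enrichment should show a clear spike. For human data, above about 7 is good by ENCODE's method, though scores depend on the annotation.
- Paired-end fragment sizes should show a nucleosome-free population below 100 bases and a bump near 200.
- The fraction of reads in peaks should ideally exceed 0.3, with 0.2 still acceptable.

Before calling peaks, remove mitochondrial reads, duplicates and alignments below about MAPQ 30. For paired-end data, MACS3 with -f BAMPE -q 0.05 --keep-dup all and the right genome size is a good starting point. For single-end data, use -f BAM and add --nomodel --shift -100 --extsize 200 to centre the signal on the cut sites.

Then exclude blacklisted regions and open the track in a browser, where your fibroblasts should show clear peaks at promoters such as COL1A1 and VIM.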